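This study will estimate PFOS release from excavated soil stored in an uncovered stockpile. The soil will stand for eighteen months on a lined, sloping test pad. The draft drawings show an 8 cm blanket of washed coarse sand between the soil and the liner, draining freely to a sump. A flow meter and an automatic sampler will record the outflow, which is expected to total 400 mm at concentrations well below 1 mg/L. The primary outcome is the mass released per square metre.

Sump samples alone may greatly understate release, because air-water interfaces in the drained blanket can store PFOS. We will complete the first five steps before building the pad.

1. We will estimate the blanket's operating water content, θ, from its retention curve, the expected flow and the outlet condition. Any sand that stays nearly saturated above the liner will retain much less.

2. We will calculate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from the operating water content to saturation. Here ρ is water density, g is gravity and γ is surface tension. Provisionally, we assume θ = 0.07 and A = 43 cm⁻¹.

3. We will calculate the drainage needed for breakthrough as D = L(θ + KA), where L is thickness and the interfacial partition coefficient K is 0.15 cm. The provisional result is about 65 mm per centimetre, or 520 mm for the blanket. Because the inputs are weakly established, we will repeat this for K from 0.03 to 0.6 cm.

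4. We will compare D with a target of 40 mm, a tenth of expected drainage. The central estimate exceeds the entire study's outflow, and even the lowest K gives about 110 mm.

5. Unless the refined estimate meets the target, we will replace the blanket with fine stainless mesh on supported perforated plates. If a bed is essential, we will use minimal coarse gravel. If the sand must stay, we will model its retention and extend monitoring.

6. The mesh design is unproven, so we will compare PFOS and bromide breakthrough in a replica of whichever base we choose, under realistic unsaturated flow. A flooded recovery test will not count.

7. We will place the soil without saturating it, and will not assume that a small early peak is the main breakthrough.

8. At closure, we will extract any underlayer with its pore water. Release will be reported as sump mass plus underlayer mass, and checked against the initial and final soil inventories.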